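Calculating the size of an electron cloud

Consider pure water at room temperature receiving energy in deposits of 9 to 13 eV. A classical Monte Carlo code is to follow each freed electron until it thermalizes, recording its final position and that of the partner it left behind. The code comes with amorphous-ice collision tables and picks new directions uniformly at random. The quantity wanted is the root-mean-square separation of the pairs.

Most people run the supplied tables, find the cloud wider than radiolysis implies, and raise the elastic cross section until it agrees. This takes a roughly twentyfold increase and still leaves both ends of the energy range badly described.

A better starting point is to replace the elastic model with liquid-derived mean free paths and their accompanying angular distributions. Convert each path λ using σ = 1/(nλ), with n = 33.4 molecules per nm³, and retain the ice energy-loss data. Some disagreement with radiolysis will remain.

Because findings vary among laboratories, test the replacement while changing no other input. Compare separations at 8.0–14.1 eV, counting locally ejected electrons, with the model-derived radiolysis radius of 6.9–8.3 nm. Do this with transient anion capture enabled and disabled, since that assumed process also shortens distances here. Then add runs below 2.5 eV against photoinjection distances, and above several hundred eV against approximate continuous-slowing-down ranges.

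Tables that already satisfy all three benchmarks may be retained, with the sensitivity stated. Where ice runs long and the replacement improves matters, calculate the cloud size with liquid data.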